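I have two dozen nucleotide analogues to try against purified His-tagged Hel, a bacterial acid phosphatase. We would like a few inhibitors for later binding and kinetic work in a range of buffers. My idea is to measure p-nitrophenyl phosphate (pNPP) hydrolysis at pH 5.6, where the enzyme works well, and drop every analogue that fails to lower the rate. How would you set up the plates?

Give every analogue wells at pH 8 as well as pH 5.6. With pNPP as substrate, 100 µM cAMP speeds Hel up in acid and slows it at pH 8, tagged or untagged. Your rule would throw that inhibitor away.

1. Prepare 50 mM sodium acetate, pH 5.6, containing 0.1 M NaCl, 1 mM MgCl₂ and 0.01% Triton X-100. For pH 8, try substituting Tris for acetate.
2. In each buffer, combine 15 nM Hel, 1 mM pNPP and 100 µM analogue. Include analogue-free controls and enzyme-free blanks.
3. At timed intervals, transfer 60 µL into 100 µL of 3 M NaOH and read at 405 nm. The alkali stops the reaction and evens out the product's pH-dependent colour.
4. Subtract the blanks and divide each linear rate by its own buffer's control. A ratio below one indicates inhibition.

Extend the pH 8 incubation if it is sluggish, since inhibition can be stronger where activity is lower. Advance every analogue that repeatedly inhibits in either buffer, and verify it under the conditions of each later experiment.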